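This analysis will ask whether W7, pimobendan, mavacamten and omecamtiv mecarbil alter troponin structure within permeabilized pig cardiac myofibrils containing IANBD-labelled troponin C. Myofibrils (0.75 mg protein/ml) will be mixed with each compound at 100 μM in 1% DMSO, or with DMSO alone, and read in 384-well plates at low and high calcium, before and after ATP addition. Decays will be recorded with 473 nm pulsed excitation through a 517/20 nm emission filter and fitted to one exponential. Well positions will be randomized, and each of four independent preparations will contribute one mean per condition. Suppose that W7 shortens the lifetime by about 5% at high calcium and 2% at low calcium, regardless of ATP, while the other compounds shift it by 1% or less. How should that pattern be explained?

A single-exponential fit absorbs every photon that passes the filter, so the first question is whether W7 adds light of its own. A short-lived contribution of several percent could produce your shift, and 100 μM drug greatly exceeds the probe concentration. However, it must first absorb at 473 nm. W7 is a chloronaphthalene sulfonamide that absorbs in the ultraviolet, and the other three should also have negligible absorption there. An impurity or scattering precipitate is possible, but W7 should be soluble at this concentration, and a constant background would not readily give a larger effect at high calcium unless the probe dimmed considerably. Drug added to unlabelled myofibrils would check this cheaply.

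W7 could also act through myosin, changing attachment and hence troponin. That should make its effect differ between rigor and ATP-containing wells. It does not, and the two myosin-directed drugs barely move the signal, so this route is unlikely to matter.

The best explanation is that W7 binds troponin C directly and changes the probe's environment. Calcium favours exposure of the hydrophobic pocket in the regulatory domain, where W7 binds and interferes with the troponin I switch peptide. That fits a larger effect at high calcium, weaker binding at low calcium and indifference to ATP. The shorter lifetime is consistent with greater solvent exposure or quenching of NBD, although it cannot separate a local rearrangement beside the bound drug from a wider domain movement. The other compounds produce little change at this reporter site, which does not exclude binding or effects elsewhere. A W7 titration at both calcium levels is the natural next step.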